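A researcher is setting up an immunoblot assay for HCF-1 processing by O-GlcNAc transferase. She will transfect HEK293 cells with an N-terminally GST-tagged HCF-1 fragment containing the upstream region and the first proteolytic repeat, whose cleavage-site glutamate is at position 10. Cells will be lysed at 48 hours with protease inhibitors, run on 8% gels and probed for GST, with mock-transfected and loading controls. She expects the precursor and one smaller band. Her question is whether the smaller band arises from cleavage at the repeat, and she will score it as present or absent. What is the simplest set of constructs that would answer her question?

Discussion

A smaller GST-reactive band must retain the N-terminus, but it could come from cleavage at the repeat, clipping by another protease or prematurely ended translation. Wild type alone cannot separate these, and mock-transfected cells exclude only endogenous cross-reacting proteins. The comparison needs a construct that specifically disables the proposed reaction.

For an ordinary protease, a single substitution might merely move the cut to a neighbouring bond. O-GlcNAc transferase works differently, because the glutamate at position 10 takes part in the chemistry that breaks the backbone. Alanine cannot do that, and this fragment has no second repeat to take over. An E10A mutant should therefore lose the true product, while unrelated breakdown should persist. Deleting the whole repeat would disturb more sequence and give a less specific answer.

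The same enzyme also glycosylates the upstream region, so two bands could conceivably be differently modified forms of one chain. However, upstream glycosylation does not require the cleavage-site glutamate, so such forms would be expected in the mutant too. Modest changes in their intensity would not affect a present-or-absent score. Nor is an enzyme expression plasmid necessary, since HEK293 cells contain the transferase and process their own HCF-1, and 48 hours allows product to accumulate.

Resolution depends on where the fragment ends. If it stopped exactly at the end of the repeat, cleavage would remove only about 2 kDa, which an 8% gel would separate poorly. Her expectation of a distinct smaller band suggests that there is enough downstream sequence, and in any case this concerns gel choice rather than the number of constructs.

She should use two constructs, the wild-type GST fusion and the otherwise identical E10A mutant, run side by side with her planned controls. A smaller band present with wild type and absent from a mutant lane containing ample precursor can be assigned to cleavage at the repeat with high confidence. A band that persists in the mutant arises some other way.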